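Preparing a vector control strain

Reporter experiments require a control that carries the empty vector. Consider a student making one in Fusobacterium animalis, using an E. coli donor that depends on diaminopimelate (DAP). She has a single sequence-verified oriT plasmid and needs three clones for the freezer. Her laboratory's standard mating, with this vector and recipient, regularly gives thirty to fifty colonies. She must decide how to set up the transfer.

The effort spent on a mating should match the number of clones required. Transfer into F. animalis is rare, at roughly 10^-8 to 10^-7 per untreated recipient, and this becomes limiting when a pooled library demands many independent transconjugants. It is then worth enlarging the cultures and testing a 15-minute exposure of the recipient to 12% ethanol, washed out before mixing.

This student, however, needs three clones of one plasmid, and her routine already supplies at least ten times that number. She has no diversity to preserve, and additional colonies would be discarded. The standard procedure is the right choice.

She washes both parents in antibiotic-free medium, pellets them together and spots them on Columbia agar containing hemin, menadione and 300 µM DAP. After 18 to 20 hours of anaerobic incubation at 37°C, she plates the cells anaerobically with the vector's antibiotic and without DAP. She then restreaks three colonies, confirms the plasmid and freezes them. If the clones must be independent, she takes each from a separate mating spot.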